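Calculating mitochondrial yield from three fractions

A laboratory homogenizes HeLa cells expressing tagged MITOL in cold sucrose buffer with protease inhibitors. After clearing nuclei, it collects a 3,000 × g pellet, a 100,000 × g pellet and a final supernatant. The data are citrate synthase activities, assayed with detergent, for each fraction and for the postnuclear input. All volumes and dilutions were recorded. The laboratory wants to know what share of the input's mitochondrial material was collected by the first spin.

Begin with what carries the signal. A protein reports where an organelle sediments only while the two stay together. That condition can fail for tagged MITOL, which can leave mitochondria during fractionation despite spanning the membrane four times. Measuring MITOL would call for trying NMS-873 in the lysis buffer against a vehicle control, on the unproven explanation that p97 keeps extracting it.

Here the signal comes from citrate synthase. This enzyme lies in the matrix, behind two membranes, where p97 cannot reach it. MITOL leaving the surface does not carry it along, so the usual marker balance applies and the buffer needs no change.

1. Let r be the blank-corrected reaction rate, in amount per minute, measured in the linear range. This rate is proportional to the enzyme in the assay.
2. If the assay received volume v of a sample diluted by a factor d, the undiluted activity per unit volume is r × d / v.
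3. A fraction of total volume V therefore contains activity A = r × d × V / v. Calculate this for the first pellet, second pellet, supernatant and input, calling the results P1, P2, S and I. For I, use the volume actually centrifuged.
4. Centrifugation only redistributes enzyme, so recovery R = (P1 + P2 + S) / I should be close to one. If it is not, check for lost material, inactivation or dilution errors.
5. The first spin's yield is Y = P1 / I. With complete recovery, this equals P1 / (P1 + P2 + S).
6. Read P2 / I as marker in more slowly sedimenting material, and S / I as an estimate of leakage from broken mitochondria.

Report Y together with R. It estimates the share of postnuclear mitochondrial material collected in the first pellet and needs no correction for MITOL detachment.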